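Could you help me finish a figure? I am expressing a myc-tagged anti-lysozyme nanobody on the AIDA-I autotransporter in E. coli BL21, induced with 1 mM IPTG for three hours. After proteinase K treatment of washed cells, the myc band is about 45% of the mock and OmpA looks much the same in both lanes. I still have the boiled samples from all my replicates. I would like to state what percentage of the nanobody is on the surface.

A band like yours fades by two routes: protease cuts cargo outside the cell, or it crosses an envelope weakened by the fusion and cuts cargo inside. The second route alone can remove about half the signal while largely sparing OmpA, so your percentage is not yet known.

1. Blot your saved samples for SurA, which is soluble and periplasmic. This matters most, and an empty-vector culture cannot stand in for them.
2. Express each treated band as a fraction of its mock, giving F for myc and S for SurA.
3. If S is also around 0.45, within replicate scatter, write that exposure was not demonstrated.
4. If S is clearly higher, give 1 − F/S as an approximation. It has not been validated and presumes that internal nanobody disappears as readily as SurA.
5. If much SurA is lost, omit the percentage and try less IPTG or digestion on ice for 60 minutes.
6. Add anti-myc staining of unpermeabilized cells to the figure, with displayed and periplasmic controls.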